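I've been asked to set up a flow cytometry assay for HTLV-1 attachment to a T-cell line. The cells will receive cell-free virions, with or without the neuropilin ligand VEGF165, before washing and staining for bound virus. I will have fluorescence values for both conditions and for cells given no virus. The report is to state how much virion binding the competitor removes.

Is there any reason not to use VEGF165 as an ordinary competitor? There would be if infected cells supplied the virus. In that setting it does not reduce binding, interferon or transmission. Heparin also defies expectations in co-culture, where 50 U/mL raises plasmacytoid dendritic cell contacts and interferon without detectably changing transmission. For such a job I would want separate sensing and transmission assays, a known inhibitor and a TLR7 agonist control.

But my input is free virions, and my conclusion concerns only their binding to T cells. VEGF165 does reduce that. I am measuring the outcome directly, and there are no dendritic cells whose responsiveness could confuse it, so those extra assays would answer questions nobody has asked.

I'll go ahead with the standard comparison. I'll subtract the no-virus background from both readings, divide treated by untreated, and take one minus that ratio as the fraction of binding removed. The report will give that figure as inhibition of free-virion binding.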